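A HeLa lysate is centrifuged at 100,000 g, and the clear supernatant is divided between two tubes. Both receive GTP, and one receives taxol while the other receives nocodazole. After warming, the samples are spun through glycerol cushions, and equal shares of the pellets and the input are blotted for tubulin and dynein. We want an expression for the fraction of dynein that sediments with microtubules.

Write each pellet signal as P = M + B, where M is dynein on microtubules and B is dynein sedimenting for any other reason. Subtracting one tube from the other gives

P(taxol) − P(nocodazole) = [M(taxol) − M(nocodazole)] + [B(taxol) − B(nocodazole)].

The second bracket matters when living cells are drugged and then extracted on their dish. Their nuclei remain in the sample, and nocodazole drives dynein onto the nuclear envelope, so B can grow by more than M shrinks.

Here, however, the first spin removed the nuclei before either drug was added. No nuclear envelope is available to collect dynein, and both tubes began with the same cytosol. We can treat B as ordinary aggregation and carry-over shared by both, which makes the second bracket zero.

If the tubulin blot confirms that little polymer formed in nocodazole, M(nocodazole) is also near zero. Dividing by the input then gives

bound fraction = [P(taxol) − P(nocodazole)] / input.

The usual subtraction is therefore right. Measure the bands within the linear range of detection and apply it.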